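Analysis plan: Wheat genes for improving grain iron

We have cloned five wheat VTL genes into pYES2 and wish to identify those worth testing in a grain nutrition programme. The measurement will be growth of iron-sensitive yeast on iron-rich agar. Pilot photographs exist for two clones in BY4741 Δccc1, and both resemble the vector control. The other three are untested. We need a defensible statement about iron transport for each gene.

**1. Fix the host.** All five genes, including both pilot clones, will be assessed in Δccc1 of DY150, a W303 derivative. This choice comes first because a VTL capable of rescuing DY150 can appear inactive in BY4741. Simply extending the pilot could eliminate useful genes, however many replicates we ran. If DY150 is unobtainable, we will delete CCC1 in another W303 strain and validate it.

**2. Set the pilot aside.** Its entries will read "did not complement in BY4741; inconclusive because complementation can depend on background" until retested. The evidence for this dependence is scant, so we will plate the pilot strains alongside to check its relevance to our clones.

**3. Match the controls.** We will use wild-type DY150 with empty vector, and its mutant with either empty vector or Arabidopsis VIT1. If possible, we will include a VTL known to complement, since VIT1 alone cannot establish sensitivity to weaker activity.

**4. Collect the data.** Cultures will be adjusted to equal density, diluted in fivefold steps and spotted on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.

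**5. Check each run.** Every strain must grow without added iron. High iron must suppress the empty-vector mutant while allowing the positive controls to grow. If separation is poor, we will titrate the iron and repeat.

**6. Score the candidates.** Reproducibly better growth than the empty-vector mutant on high iron will count as rescue, even below wild-type levels.

**7. Follow up DY150 negatives.** We will lower the iron concentration and examine protein accumulation and localisation. Continued failure will not be taken to exclude transport in wheat.

**8. Limit the claims.** Rescuing genes will advance with evidence for iron export from the cytosol. Separate experiments must distinguish vacuolar storage from export out of the cell, and establish metal specificity and location in the plant.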